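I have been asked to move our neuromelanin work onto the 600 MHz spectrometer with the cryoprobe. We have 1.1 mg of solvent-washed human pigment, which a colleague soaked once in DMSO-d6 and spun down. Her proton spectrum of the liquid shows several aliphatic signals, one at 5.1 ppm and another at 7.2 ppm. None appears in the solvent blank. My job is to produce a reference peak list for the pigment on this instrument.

A spectrum like hers comes from the twentieth or so of the pigment that dissolves, plus whatever was clinging to the whole pellet. Traces therefore look large. The cryoprobe boosts both alike, and the blank never touched the pellet, so I cannot list anything yet.

I need that same pellet back for two or three more extractions. Each gets 0.7 mL of fresh DMSO-d6 and 48 hours of very slow stirring, with no need to sonicate. I will centrifuge and record each clear supernatant identically with WATERGATE suppression. About 8,000 scans serve at 400 MHz, so here I will let the signal-to-noise ratio at 5.1 ppm set the number.

Dolichol at 1.6, 2.0 and 5.1 ppm should stay. I expect 7.2 ppm to wash out, which would rule out calling it melanin.

Next comes water-suppressed DOSY, starting at 200 ms diffusion time, 2 ms gradients and 32 strengths. Anything outrunning the 5.1 ppm signal is suspect. I will check the survivors by COSY and HSQC, and label the list as mainly lipid, since the proton-poor melanic part is effectively invisible.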